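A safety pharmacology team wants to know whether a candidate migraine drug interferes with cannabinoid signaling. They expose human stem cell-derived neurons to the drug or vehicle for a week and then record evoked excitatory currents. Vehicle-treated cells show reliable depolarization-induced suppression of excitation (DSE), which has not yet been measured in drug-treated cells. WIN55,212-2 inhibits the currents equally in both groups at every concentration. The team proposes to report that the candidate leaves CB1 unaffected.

**Question 1. Do the recordings justify the report?**

They do not. WIN has high efficacy and probably needs only a small fraction of the available receptors. Its EC50 and maximum can remain unchanged through an impairment that almost silences endocannabinoid signaling. Clearing CB1 requires the endogenous agonist 2-AG and a partial agonist such as THC, which relies on most of the receptor pool.

**Question 2. What should the team do?**

The essential step is to compare both of those agonists in drug-treated and vehicle-treated sister cultures. The team should start 2-AG at roughly 0.1–10 µM, adjusting until each curve reaches a plateau, and THC at roughly 0.01–1 µM. They should stimulate at 0.1 Hz, as higher frequencies diminish partial agonist inhibition, and keep WIN as a reference at that frequency.

Inhibition equals 100 × (1 − drug amplitude/baseline amplitude). Logistic fits supply the EC50 and maximum for comparison, and two-way ANOVA across shared concentrations handles responses too small to fit.

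A weakened 2-AG response calls for repeating a submaximal concentration with 1 µM JZL184 to prevent breakdown. Prolonged DSE verifies the block, and a continuing shortfall counts against faster degradation. Finally, the adenosine A1 partial agonist capadenoson (30 nM) and full agonist cyclopentyladenosine (10 nM) show whether another Gi/o-coupled receptor is affected.

**Question 3. What can they then conclude?**

Diminished 2-AG and THC responses mean reduced CB1 function despite the WIN result, though they do not demonstrate fewer receptors. Normal responses to all three support an intact receptor, and any loss of DSE would then suggest a supply problem. Inhibitory synapses, which can be much richer in CB1, need separate testing. The underlying evidence is sparse and inconsistent across laboratories, so the team should verify that their control neurons respond clearly to THC and repeat the comparison in independent differentiations.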